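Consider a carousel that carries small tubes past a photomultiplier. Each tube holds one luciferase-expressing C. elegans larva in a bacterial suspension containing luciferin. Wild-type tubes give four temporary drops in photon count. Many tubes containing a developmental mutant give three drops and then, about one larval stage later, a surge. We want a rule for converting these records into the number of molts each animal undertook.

Light production requires luciferin, which the larva swallows. Feeding stops during a molt and resumes afterward, so a normal molt yields one drop.

It does not follow that every molt yields a drop. When the pharyngeal cuticle fails to shed, a surge can appear in its place. Vulval bursting also increases light, so a surge cannot identify the damaged tissue or establish death. Hence:

Attempted molts = completed dips + confirmed shedding failures that replaced a dip.

The last term must come from anatomy. The source of the extra light is unknown, and the association rests on endpoint microscopy of one genotype. Since the failure can occur in liquid yet be absent on agar, the animals examined must come from the recorded tubes.

Remove them after the surge, along with normally cycling animals of the same genotype, and view head and vulva by differential interference contrast. Old cuticle attached through the mouth plug adds one attempt, giving 3 + 1 = 4. Vulval extrusion alone adds none and makes three a minimum.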